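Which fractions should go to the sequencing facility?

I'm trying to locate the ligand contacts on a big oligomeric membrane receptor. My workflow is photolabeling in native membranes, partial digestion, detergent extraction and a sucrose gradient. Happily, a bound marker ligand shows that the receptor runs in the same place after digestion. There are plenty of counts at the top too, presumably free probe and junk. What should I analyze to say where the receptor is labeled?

The natural choice is the receptor peak alone, but your "junk" could contain the best-labeled part of the receptor. A clipped complex may let go of a domain once solubilized. Since sedimentation varies roughly with mass to the two-thirds power, even losing an eighth moves it only about one fraction in twenty. Your marker reports just the portion it sticks to. There is little direct evidence on how often this happens, so here is how to find out for yours.

Set up identical gradients for an uncut sample and for cut samples photolabeled in the presence and absence of excess cold ligand. Run gels from top to pellet, reading both protein and label.

**Send the facility every band that cold ligand competes, whatever its fraction.** You need N-terminal sequence or mass spectrometry because the upper fractions can contain other real ligand binders right alongside receptor fragments. Competition cannot tell them apart.

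**Get a view that bypasses the gradient.** Label purified receptor, digest it and load the lot. A labeled band here that is missing from the peak points to a lost piece, with the caveat that purification can affect both labeling and cutting.

Then quantify the fragments wherever you found them. The drop in label-to-stain ratio caused by competitor is the specific labeling per mass of protein. Shares need a different calculation: scale competable counts up to whole fractions, total them for each receptor fragment, and divide by the grand total. See whether that grand total accounts for the label in uncut receptor. When escaped pieces hold a fraction f, shares calculated from the peak shrink by the factor (1 − f). If you never determine f, restrict your claim to what the peak recovered.

Draw the map with parent fragments grouped with their products, and include unlabeled overlaps to narrow things down. Don't trust gel sizes for exact ends. Also avoid inferring affinity or site number, because crosslinking yields vary and distant segments can fold around one site.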